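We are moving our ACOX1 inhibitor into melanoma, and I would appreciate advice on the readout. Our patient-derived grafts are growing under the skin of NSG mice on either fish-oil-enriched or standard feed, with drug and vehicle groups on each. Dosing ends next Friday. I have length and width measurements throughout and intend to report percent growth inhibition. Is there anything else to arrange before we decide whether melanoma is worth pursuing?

Percent growth inhibition could label an active drug a failure. In carcinoma grafts on fish oil, ACOX1 inhibition can reduce cancer cells while fluid, necrosis and possibly stroma maintain the bulk. Support for that is modest and may not extend to melanoma, so check composition directly.

Commit now to viable burden as your main readout. On Friday, weigh each graft, cut it in half, drain it consistently and reweigh it. Embed complete cross-sections and sample at least three evenly spaced depths.

Pan-keratin would identify carcinoma cells, but melanoma usually lacks it, so use a human-specific marker with a nuclear stain. Vimentin will not distinguish stroma here, because melanoma expresses it too. Outline necrosis from adjacent H&E.

Most importantly, analyze the full area of every section, blind and at fixed thresholds. Measure marker-positive cells with intact nuclei outside necrosis. Divide that area by all tissue, omitting skin, tears and cavities, then multiply by drained weight. Compare treatments within diets and test the interaction on log burden. If composition proves similar throughout, your size analysis stands.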